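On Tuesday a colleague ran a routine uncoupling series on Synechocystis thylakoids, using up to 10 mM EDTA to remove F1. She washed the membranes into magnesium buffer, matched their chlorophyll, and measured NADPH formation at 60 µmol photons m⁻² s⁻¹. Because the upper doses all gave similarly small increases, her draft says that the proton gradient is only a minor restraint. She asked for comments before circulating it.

That conclusion is premature. EDTA removes phycobilisomes too, and in dim light their absence can conceal most of a twofold gain. She should incubate stripped and control membranes with purified phycobilisomes, using about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in one milliliter. After 20 minutes of darkness at room temperature, she should pellet and reassay, increasing the antennae until rates stop improving. Reconstituted controls with 2 mM ADP and 5 µM FCCP will show the fully uncoupled rate that her chosen dose should approach.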